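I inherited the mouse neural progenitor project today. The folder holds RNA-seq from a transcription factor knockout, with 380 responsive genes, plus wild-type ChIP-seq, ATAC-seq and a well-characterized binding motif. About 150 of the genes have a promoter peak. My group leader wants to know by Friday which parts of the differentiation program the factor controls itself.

Intersecting the lists would take minutes, but it assumes that every occupied site gives a peak. For some mammalian factors, conventional ChIP overlooks sites mainly in closed chromatin. Their function is largely untested, and I don't know whether our protein behaves that way.

I'll start by searching every promoter for the motif, continuing past the transcription start. A peak over a motif earns "likely direct," and having neither earns "likely indirect." A responsive gene with only the motif stays a candidate, ranked higher if the match is proximal or the pathway fits. Chance matches are common, so I'll mark its binding unconfirmed.

Next I'll look for an independent, high-quality ChIP experiment in these cells. It could rescue many candidates, but those that come up empty twice stay on my list. If any sites have been mapped by another technique, I'll compare accessibility and start-site distance between those we caught and those we lost.

Friday's report will propose motif mutation for the best candidates, or UV damage footprinting with targeted capture if the motif has adjacent pyrimidines. Neither depends on crosslinking or antibodies.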